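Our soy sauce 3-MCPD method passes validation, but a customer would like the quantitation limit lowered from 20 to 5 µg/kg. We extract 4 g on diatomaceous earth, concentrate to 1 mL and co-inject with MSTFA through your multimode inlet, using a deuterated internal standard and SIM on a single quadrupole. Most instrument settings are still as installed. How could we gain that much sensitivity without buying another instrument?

Check the inlet temperature first. MSTFA boils near 130 °C and probably leaves a hot liner before the reaction finishes. Try injecting splitless at 60 °C and ramping at 2 °C/s to 250 °C, with the purge closed for 2 minutes. The gain varies between systems and may be small, so compare replicate areas with your current settings.

If that falls short, try a larger injection using the inlet's solvent vent mode. At 5 µg/kg your extract holds at most 20 pg/µL, so going from 1 to 5 µL could cover the fourfold gap if background stays low.

- Start with a deactivated wool liner at 40 to 50 °C, venting at 100 mL/min and low pressure for about 0.1 to 0.2 minutes. Close the vent, ramp slowly to 260 °C and keep it closed throughout for transfer.
- Reoptimize the MSTFA volume, because venting can remove both reagent and derivative. If five times the volume gives much less than five times the area, shorten the vent, then try more reagent or derivatizing in the vial.
- Monitor only the necessary ions, with dwell times giving 10 to 12 points per peak. Raise detector gain only if signal-to-noise improves.
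- Concentrate to 0.5 mL for up to another twofold gain, keeping the extract free of water and never letting it go dry.

Judge each change on spiked soy sauce and watch the absolute internal standard area, because ratios hide losses. If matrix background rises with the signal, switch to heptafluorobutyrylimidazole derivatization, whose heavier ions are more selective. Finally, validate recovery, precision and ion ratios at 5 µg/kg, including procedural blanks, since wet-strength paper can contribute 3-MCPD.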